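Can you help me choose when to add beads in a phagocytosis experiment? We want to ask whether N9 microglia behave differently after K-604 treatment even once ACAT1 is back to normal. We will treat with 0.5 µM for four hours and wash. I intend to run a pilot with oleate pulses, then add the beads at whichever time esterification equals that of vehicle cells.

That pilot could give you the wrong start time and undermine your claim that an effect outlasts inhibition. Esterification in living N9 cells shoots well past vehicle when K-604 is withdrawn. It could cross the control value while some enzyme is still inhibited, and waiting for it to subside would time the overshoot instead.

Set the schedule from lysates assayed in mixed micelles with excess cholesterol. Earlier K-604 inhibition is still detectable in that preparation, and you should expect it to be gone after around an hour in drug-free medium.

Use the same washes as in the bead experiment for both groups. Prepare CHAPS lysates before washout and at 30, 60 and 120 minutes. Combine 10 µL with 100 µL of micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and react with radiolabeled oleoyl-CoA for ten minutes at 37°C. Count the extracted cholesteryl ester after TLC and normalize to protein.

Add your beads at the first time when this activity has leveled off at the matching vehicle value.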